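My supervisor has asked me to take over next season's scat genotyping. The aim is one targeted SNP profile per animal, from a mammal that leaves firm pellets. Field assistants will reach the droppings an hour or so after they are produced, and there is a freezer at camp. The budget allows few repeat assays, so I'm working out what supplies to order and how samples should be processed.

Most people would freeze the pellets to protect their coating of host cells, then slice it off in the lab. That was my instinct too, but even fresh material handled that way may yield calls at only about a third of loci. Moving the cells into lysis buffer before freezing can bring call rates near those of tissue.

That means ordering tubes with room for a pellet to rattle, and filling each with the buffer volume the kit starts from. An assistant puts in one new pellet, shakes it without crumbling it, and removes it. Only the liquid is saved, at −20°C, and it travels home frozen. I'll book extractions within a month, as longer storage is untested.

I must demonstrate the shaking in person, since dunking forfeits most of the gain. The evidence covers just one species and kit, so a practice run should set the motion and confirm low missingness and matching replicate calls. Total DNA won't tell me, as it includes microbes and diet. Old, dry or soft scats would need their own check.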